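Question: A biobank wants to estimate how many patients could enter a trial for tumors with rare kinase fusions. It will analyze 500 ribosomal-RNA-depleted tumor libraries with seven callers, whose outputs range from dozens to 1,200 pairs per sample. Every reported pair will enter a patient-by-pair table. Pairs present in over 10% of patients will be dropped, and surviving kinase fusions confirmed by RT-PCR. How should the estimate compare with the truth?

Model answer: The table treats one detector's report as equal to agreement among seven. Frequencies compiled like this mostly reflect whichever detector fires most readily, so a rule that rejects frequent things inherits that detector's mistakes.

If the most prolific caller falsely reports a real kinase pair in enough patients, the pair crosses 10% and is dropped from everyone, including its true carriers. RT-PCR removes false survivors but cannot restore deleted candidates. The estimate is therefore liable to be too low, and a feasible trial might be abandoned. The size of any shortfall can't be predicted without knowing which pairs that caller gets wrong.

The biobank should preserve each caller's vote and test agreement before recurrence. A patient should count toward a pair's frequency only when at least three of the seven callers support it in one sample, with the 10% cutoff applied afterward. Known pathogenic pairs should be exempt when two callers agree, and their single-caller detections reviewed separately. Before quoting a number, the biobank should check that confirmed cases survive the revised table, each with its own entry left out.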